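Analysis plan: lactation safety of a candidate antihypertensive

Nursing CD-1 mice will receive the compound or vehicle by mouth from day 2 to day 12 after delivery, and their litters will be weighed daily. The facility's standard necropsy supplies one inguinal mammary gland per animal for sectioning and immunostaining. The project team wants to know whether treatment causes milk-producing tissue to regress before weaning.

Extend the necropsy so that thoracic #3 and inguinal #4 are both primary tissues. An oral drug reaches every gland, but the pairs can regress independently. Normal inguinal sections could therefore clear a compound while thoracic tissue is being lost.

1. Photograph all five pairs in place, noting suckled teats and pup deaths.
2. Weigh #3 and #4 individually, however small. Also take any abnormal gland and its vehicle counterpart.
3. Fix the left glands and freeze the right, first removing muscle from #3 and the lymph node from #4. If the sides differ, split each gland between fixation and freezing.
4. At both positions, quantify alveoli, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein.
5. Compare drug with vehicle by position, with the dam as the unit.

Fewer alveoli with higher pSTAT3, more cell death and lower pSTAT5 at either site counts as involution. Consult the suckling notes before blaming the drug directly, because abandoned glands also regress.

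Evidence for regional differences is limited and comes from a genetic model. Check for one here by testing whether treatment changes the within-dam difference between #3 and #4.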